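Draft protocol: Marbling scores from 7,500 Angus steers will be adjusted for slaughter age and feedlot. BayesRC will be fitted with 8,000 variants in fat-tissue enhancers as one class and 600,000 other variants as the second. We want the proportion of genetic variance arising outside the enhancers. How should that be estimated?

Comments: Two very unequal sets of predictors carry overlapping information here. Slight effects are hard to place, so the set with more stand-ins tends to absorb some belonging to the other.

SNPs linked to enhancer variants can thus inflate the outside variance. Even if the enhancers hold every cause, BayesRC may fit a few hundred effects elsewhere, or thousands, in severe cases carrying a fifth to a third of the variance. Real missed signal can look the same, and no standard correction exists, so proceed as follows.

1. Tabulate counts and variance by class and component across independent chains.
2. Simulate marbling on these steers' genotypes, matching heritability and classes, with causal variants only in enhancers.
3. Repeat with increasing fractions outside, refitting replicates of each.
4. Report the true outside share of every scenario that reproduces your table, discounting outside variance only as far as those fits justify.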